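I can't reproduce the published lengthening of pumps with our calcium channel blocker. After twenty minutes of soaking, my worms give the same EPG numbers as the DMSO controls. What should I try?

My best bet is that too little drug is reaching the pharynx. The cuticle is a strong barrier and worms swallow little in plain buffer, so twenty minutes is often too short. Check whether the paper used intact worms or cut heads, because intact animals often need ten to a hundred times more.

Before recording more, check your endpoint. Software usually times E to R, which ends at corpus repolarisation and can miss a longer terminal bulb contraction, as may happen with nemadipine-A. Rescore blind to the small r spike after R, leaving unclear ones as missing. This may not hold for every drug or lab, so check by filming the grinder, especially if the published result came from video.

The quickest test of uptake is a cut head. Record a baseline, then apply the published concentration for five to ten minutes, with matched DMSO on other heads, and score both intervals. If only cut heads respond, uptake is your problem. For intact worms, try one, three and ten times your dose, solubility permitting, for one to two hours with food or 10 mM serotonin, or overnight on drug plates. Keep DMSO at or below 1% and leave drug in the recording buffer. A permeable strain such as bus-17 is a useful fallback.

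If cut heads don't respond either, make fresh stock and look for crystals after dilution. Dihydropyridines in particular precipitate easily and are light sensitive.

Finally, match the paper's stimulation and genotype. Pump duration varies with rate, and serotonin shortens pumps, so an effect seen under slow optogenetic pacing may be hidden.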